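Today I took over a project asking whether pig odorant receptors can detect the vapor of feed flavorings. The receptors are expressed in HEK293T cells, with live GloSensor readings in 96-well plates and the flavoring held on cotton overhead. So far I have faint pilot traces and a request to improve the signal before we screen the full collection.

My instinct is to pipette off medium so that the vapor gets through faster, but that would backfire. Dropping from 50 to 20 µL could lose me roughly two thirds of the response, perhaps through drying or lost substrate. I will check what the pilots used and standardize every well at 50 µL. Since I cannot assume that this is best for pig receptors, I will also try 10 µL increments on either side, keeping the cotton clear, and compare peaks over three independent runs after subtracting equal-volume unstimulated controls.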